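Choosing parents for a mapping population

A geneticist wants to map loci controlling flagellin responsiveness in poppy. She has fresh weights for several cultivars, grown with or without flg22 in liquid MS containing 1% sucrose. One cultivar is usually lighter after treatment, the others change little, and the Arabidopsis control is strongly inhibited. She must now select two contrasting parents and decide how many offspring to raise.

The parental contrast must first be confirmed without sucrose. Sugar can conceal inhibition in responsive poppies even when Arabidopsis responds, so the cross might map a medium-dependent trait. Retest the cultivars in sucrose-free liquid MS with 5 µM flg22 or water, weighing at least eight seedlings per treatment after five to seven days, and repeat independently. Because the evidence for masking is limited, include identically handled 1% sucrose plates. Calculate inhibition against each matching mock, and choose parents only from differences that persist without sugar.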